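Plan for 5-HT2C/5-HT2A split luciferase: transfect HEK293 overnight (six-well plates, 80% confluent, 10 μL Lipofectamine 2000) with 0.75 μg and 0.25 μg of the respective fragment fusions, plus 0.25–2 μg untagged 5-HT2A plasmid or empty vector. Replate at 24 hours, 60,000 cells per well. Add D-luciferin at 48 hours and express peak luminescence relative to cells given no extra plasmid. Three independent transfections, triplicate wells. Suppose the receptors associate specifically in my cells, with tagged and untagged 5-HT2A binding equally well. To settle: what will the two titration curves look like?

Expected result: the untagged 5-HT2A curve will fall progressively with dose, steeply at first and then levelling off. The empty-vector curve should stay near 100%, perhaps with a modest dip at the highest doses.

Light is produced only when a tagged 5-HT2C pairs with a tagged 5-HT2A. Untagged 5-HT2A binds equally well but supplies no luciferase fragment, so it diverts tagged receptors into dark complexes. Empty vector makes no competing protein.

Across the titration, untagged 5-HT2A plasmid goes from equal to the tagged version to an eightfold excess. If expression follows DNA dose and 5-HT2C is limiting, roughly half the signal would remain at 0.25 μg and roughly a tenth at 2 μg. Tagged 5-HT2C is supplied in threefold excess, however, so spare partners and homodimer formation will probably make the decline shallower. Random pairing of all the receptors would give roughly 80% at the lowest dose and a third at the highest. The exact midpoint will depend on expression.

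Could the extra DNA or receptor kill enough cells to imitate this? It would have to cause heavy losses specifically in the untagged-receptor wells, which is unlikely here. Total DNA is only 1.25–3 μg with a fixed 10 μL of Lipofectamine 2000, an ordinary load for a six-well plate, and the empty-vector series shares any effect of DNA amount. Replating 60,000 cells per well evens out losses during the first day, and HEK293 cells generally tolerate two days of 5-HT2A expression well. Any remaining effect should be small beside a severalfold fall from competition.

Run the plan as written. Average the triplicates within each transfection, normalise to that transfection's no-extra-plasmid wells, and plot both curves with n = 3. The widening gap between them is the expected competition.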